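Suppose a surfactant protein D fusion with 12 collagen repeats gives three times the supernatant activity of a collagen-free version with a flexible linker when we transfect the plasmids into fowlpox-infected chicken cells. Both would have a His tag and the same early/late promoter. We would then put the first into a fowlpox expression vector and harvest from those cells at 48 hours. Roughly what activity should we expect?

Best answer: You are carrying a number from one mode of expression over to another. Activity in a supernatant is approximately concentration multiplied by activity per molecule. Even if the molecule stays the same, its concentration may not, and a large enough drop wipes out any lead in potency.

Your threefold advantage would describe protein made from plasmids. Genomic insertion usually raises expression, so it is tempting to forecast something better still. That may overrate the collagen design, and with only one recombinant you might blame the vector for a poor choice of scaffold.

My reason for suspicion comes from Copenhagen vaccinia. There, collagen-containing screen winners can be poorly expressed from the genome and lose clearly to the collagen-free linker design, with no change of cassette or cells. Since the cause is unknown, I can't say whether fowlpox does likewise, and there is no conversion factor to offer.

To find out, build the collagen-free recombinant at the same time. Infect side by side at one multiplicity, harvest together, and titrate against your saved screening supernatants. If the ranking transfers, the ratio between designs should be similar in both settings. If it flips, a weak collagen-fusion band on a reducing anti-His blot would point to yield. Either way, select on the recombinants' activity per millilitre.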